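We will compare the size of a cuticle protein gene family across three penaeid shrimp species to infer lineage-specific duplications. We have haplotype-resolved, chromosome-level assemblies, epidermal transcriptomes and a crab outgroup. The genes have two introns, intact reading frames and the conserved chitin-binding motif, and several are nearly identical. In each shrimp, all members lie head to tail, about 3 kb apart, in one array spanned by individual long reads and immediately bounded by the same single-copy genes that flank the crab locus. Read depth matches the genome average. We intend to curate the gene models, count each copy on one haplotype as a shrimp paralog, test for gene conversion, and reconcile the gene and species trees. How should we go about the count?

Nearly identical tandem genes can be collapsed during assembly, or their two alleles can be mistaken for separate loci. A collapse would raise read depth over the array, and a false duplication would lower it. Here depth matches the genome average, the haplotypes are resolved, and individual long reads cross the whole array. The number of copies is therefore observed on single DNA molecules, and counting one haplotype avoids treating alleles as paralogs.

A count of paralogs also requires that the copies be real resident genes at comparable loci. Processed retrocopies would lack introns, and decayed duplicates would tend to have broken reading frames, whereas these retain two introns, intact frames and the chitin-binding motif. Contaminating sequence would not be physically continuous with shrimp chromosomes, and an array carried in by a mobile element would have no reason to sit immediately between the same single-copy genes that flank the crab locus. The head-to-tail arrangement at regular spacing fits ordinary unequal crossing over at an ancestral site.

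Near identity could reflect either recent duplication or gene conversion between older copies. Conversion makes genes group by species, which reconciliation can read as independent expansions. It does not change the number of genes present, however, and the planned conversion test addresses its effect on the inferred history. Similar copies may also share transcript reads, but that limits the assignment of expression to individual genes rather than the count, which rests on genomic position. Fused or split annotations should be resolved by the intended curation, helped by the consistent exon structure and the epidermal transcripts.

The evidence supports the proposed count with high confidence, so go ahead as planned. Curate the models between the conserved flanking genes, count each copy on one haplotype per species as a paralog, including the nearly identical ones, test for conversion, and reconcile the gene tree with the species tree using the crab as the outgroup.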